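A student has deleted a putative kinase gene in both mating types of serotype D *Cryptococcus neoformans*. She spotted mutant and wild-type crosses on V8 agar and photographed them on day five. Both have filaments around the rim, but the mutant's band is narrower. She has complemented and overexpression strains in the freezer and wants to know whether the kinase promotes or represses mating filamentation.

A late fringe reflects when filamentation began, how vigorously it proceeded and how long it lasted. Losing an activator can thin it by weakening the response. Losing a repressor can bring filaments by about 8 hours and still thin it, possibly because the response also ends sooner. Since opposite causes can yield the same photograph, direction needs readouts that separate them: onset and filamentation among sparse interior cells.

1. To make those cells visible, coat slides with a thin film of V8 agar. Mix partners equally, match cell counts across strains, and pilot dilutions until interior cells lie apart while wild type still filaments.
2. Add the suspension at one end and tilt to spread it. Incubate at 26°C with matched lighting, keeping the film moist. Run ordinary spots alongside, and spread each parent alone, since derepressed cells may filament without a partner.
3. Because a first look at 24 hours can miss onset, observe at about 8–9, 18 and 44 hours. Adjust the first look so that wild type has few or no filaments, recalibrating for darkness or other strains.
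4. Because even slide edges can lose their early advantage, record them separately. Photograph the interior at 100–200×, and divide filaments by cells or microcolonies in fields of similar density.

Earlier onset with more interior filaments means the kinase represses filamentation, whatever the fringe shows. Later onset with fewer supports promotion. The narrow band alone leaves direction open.

It follows that overexpression should do the opposite, and that pheromone transcripts should agree when sampled every 3 hours from mixing to 12 hours and again at 24. Complementation only ties the phenotype to the gene, and basidium timing may not shift at all.

The reversal rests on largely qualitative evidence for one pleiotropic regulator, and other labs' results are mixed. Compare your own slides and spots to check whether it applies.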